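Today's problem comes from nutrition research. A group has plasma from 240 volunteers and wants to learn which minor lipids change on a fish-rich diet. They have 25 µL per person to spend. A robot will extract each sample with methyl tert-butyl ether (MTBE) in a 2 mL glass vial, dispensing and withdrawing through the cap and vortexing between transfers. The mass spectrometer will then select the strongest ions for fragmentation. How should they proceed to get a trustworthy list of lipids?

Your list depends on which ions get fragmented, so start with the cap. Most of you would choose PTFE/silicone because it reseals and presents an inert face. But repeated punctures crack that face, and vortexing washes MTBE over the silicone behind it. Out come polysiloxanes, which can suppress your lipids and take their fragmentation scans.

First, and above all, use plain PTFE discs with no backing. Expect those peaks to fall roughly a hundredfold or more. Red rubber backing helps much less, and pre-slit septa probably leach too.

Second, fit a conical side-port needle, point style 5. Blunt needles can punch out fragments, and conical needles with a bottom port still sometimes clog.

Third, add labeled internal standards before extraction. The discs don't reseal, so hold waiting vials near 4°C and work promptly. Don't assume that pierced vials will do for storage.

Fourth, bring the 25 µL of plasma to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase. Repeat with 600 µL of pure MTBE, collecting about 860 µL. Skip that repeat and you lose phospholipids and lysophospholipids. Use pure solvent because an MTBE/methanol/water premix can separate in its reservoir. Adjust the withdrawals to the layers you see, finally leaving about 100 µL of organic phase above the interface.

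Fifth, send blanks through every puncture and vortex step, because an intact septum hides the problem. Compare closures by the peak series spaced 74.019 Da apart. Look for debris and leaks, and weigh pierced vials across your longest wait.

Finally, measure recovery, linearity, precision, and carryover, expecting the poorest recovery for triglycerides and cholesterol esters.

The evidence comes from one platform and concerns contaminant intensity, so check for yourselves whether you identify more lipids. Then you are ready to compare diets.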